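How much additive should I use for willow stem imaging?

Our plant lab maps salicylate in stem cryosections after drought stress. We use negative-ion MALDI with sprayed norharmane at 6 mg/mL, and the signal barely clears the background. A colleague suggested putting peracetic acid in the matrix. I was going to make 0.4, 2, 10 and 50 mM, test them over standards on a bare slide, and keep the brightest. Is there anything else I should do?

Test 0, 1.5, 2, 3, 4, 5 and 7 mM, and do it on stem sections. With 10 mg/mL norharmane on animal tissue, the benefit is confined to around 5 mM, and doubling that leaves you worse off than adding nothing. Fivefold steps could miss the useful range entirely.

My series also covers the equivalent molar ratio: additive in mM = 0.5 × matrix in mg/mL, or 3 mM for you. That scaling is untested, and willow may behave differently, so let your own screen decide.

For each level, dry equal drops of 1 mM salicylate onto matching regions of three sections before spraying. Include unspotted neighbors, because willow contains its own salicylate. Divide the mean spot intensity at m/z 137.02 by that under plain matrix.

Then inspect the coating by polarized light or electron microscopy. Good signal tends to accompany tiny, even crystals, whereas excess additive gives large, irregular ones. A bare slide won't reliably predict this. Among evenly coated conditions whose gains exceed the scatter, take the best, favoring less additive when they are close. Verify identity by fragmentation to m/z 93.03.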